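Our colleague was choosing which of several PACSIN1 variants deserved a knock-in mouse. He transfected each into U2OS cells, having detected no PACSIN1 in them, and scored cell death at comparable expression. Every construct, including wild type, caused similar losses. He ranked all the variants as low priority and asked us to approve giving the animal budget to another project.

Most people would start with this same comparison, but it cannot justify the ranking. The widely expressed paralog PACSIN2 might make added wild type toxic, obscuring harmful variants. That idea rests on limited evidence, so he should blot for PACSIN2. If it is abundant, he should retest vector, wild type and variants with and without prior, well-tolerated PACSIN2 knockdown, normalizing to vector within each treatment. Any variant that still kills once wild type has become harmless is a gain-of-function candidate. The budget decision should wait for that test.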